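Dear student,

An immunologist would naturally take dividing F4/80-positive cells for dividing macrophages. Yet in the brown fat of chilled mice, dendritic cells also carry that marker and probably supply most of the division, so macrophages get undeserved credit.

Plankton ecologists face something similar. Primers meant for one diatom genus also amplify an Arctic diatom from another, and its product has a plausible length, so counting every peak adds a false species. Both labels cover more than their reputations suggest. Now consider your plan.

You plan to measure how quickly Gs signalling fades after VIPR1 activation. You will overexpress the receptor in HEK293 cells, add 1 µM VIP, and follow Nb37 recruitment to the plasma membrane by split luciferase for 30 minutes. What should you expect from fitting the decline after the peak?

You too are letting one label define an identity, so anything else it reports will lend its behaviour to your target. Nb37 is your F4/80, and Gq/11, which VIPR1 also activates, is your extra diatom. Its contribution here happens to be fast and brief, so expect an inflated peak whose collapse looks like rapid Gs desensitisation.

Nb37 is not Gs-specific, and unlike cells or PCR products, its signals cannot be sorted afterwards. Pretreat half your suspension with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37°C, giving the rest 0.1% DMSO. Keep the inhibitor present throughout the read, subtract each half's vehicle trace, and fit the response that survives inhibition.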